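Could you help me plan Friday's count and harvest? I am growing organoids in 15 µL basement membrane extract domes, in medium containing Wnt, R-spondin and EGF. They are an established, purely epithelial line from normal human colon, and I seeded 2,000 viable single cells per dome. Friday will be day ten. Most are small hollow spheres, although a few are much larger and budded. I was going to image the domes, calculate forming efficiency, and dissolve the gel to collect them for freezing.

A hasty count from one focal plane would miss organoids above and below it and understate your efficiency. Provided that you image the full depth, your plan is sound.

Restricting the work to the dome causes trouble when cells migrate out and form organoids elsewhere. This can happen over several weeks in primary adult pheochromocytoma cultures, where mesenchymal-looking cells also contract into a dense cluster inside the gel. You have an established, purely epithelial colon line, which forms its organoids within the matrix and has no stromal population to make that web. Your large budded structures can be counted as organoids, and the ordinary dome procedure applies.

1. On Friday, confirm that the domes are intact and take a low-magnification stack through each one, covering its full width and height.
2. Choose a minimum diameter before counting and apply it to every well. Count each organoid once, however many buds it has and however many planes it spans. Use neighbouring planes to separate organoids that overlap.
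3. Calculate percentage forming efficiency as the organoid count divided by 2,000, multiplied by 100. Report the individual wells, their mean and spread, the size threshold and the culture day.
4. Remove and discard the medium as you normally do. Add cold recovery solution, loosen the domes, and keep the suspension cold until the matrix has dissolved.
5. Pellet the organoids gently and wash away the remaining gel. Check the wells under the microscope to confirm that the domes came off completely.
6. Pool the replicate wells, including the large organoids, and fragment and freeze them according to your established protocol. Label the vials with the line, passage and date, and thaw one later to check the batch.

You can keep your existing microscope booking and collect a single fraction from the domes.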